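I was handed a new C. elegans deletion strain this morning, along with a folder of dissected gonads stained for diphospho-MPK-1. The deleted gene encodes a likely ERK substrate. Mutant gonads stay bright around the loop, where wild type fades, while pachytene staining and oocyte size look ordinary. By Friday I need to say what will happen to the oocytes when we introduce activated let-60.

I can't predict enhancement from this. Ras-driven small oocytes are linked to premature activation in early pachytene, which looks unchanged here. Suppression is a real possibility: losing rskn-1 also brightens the loop, yet suppresses activated Ras and worsens weak mpk-1. I'll score each region separately, cross into both backgrounds, and measure oocytes at 20 and 25 °C. That same pattern would mean our gene promotes this output, and the reverse would mean it inhibits. I won't argue from lip-1, since labs disagree about which way its loss shifts germline signaling.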